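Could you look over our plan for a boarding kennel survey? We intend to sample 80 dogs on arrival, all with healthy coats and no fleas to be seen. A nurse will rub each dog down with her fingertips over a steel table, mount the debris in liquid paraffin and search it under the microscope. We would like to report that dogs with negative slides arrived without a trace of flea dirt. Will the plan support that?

Not with slides alone. In brushings from dogs like these, wet blotting paper reads positive more often, mainly when contamination is light. Of dogs positive by either test on halved samples, microscopy flags only about half and paper about nine in ten.

Set debris aside before any touches paraffin. Remove hair, keep bloody crusts out and scatter it on folded white blotting paper (37 × 100 mm). Add three drops of sterile water, let it dry for ten minutes and look for reddish halos.

Some extra halos may come from crusts, so halve an initial series and read both tests blind. Before wetting the paper, mark crusts and dark red, comma-shaped or round particles at ×40. Halos from those particles indicate flea dirt, crust halos are false positives, and others are inconclusive. Examine paper-only positive dogs for broken skin.

If the extra halos are dirt, first try both tests on halves and accept either positive, without assuming that this beats testing the whole sample one way. Report "no flea dirt detected" only after a negative paper too.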